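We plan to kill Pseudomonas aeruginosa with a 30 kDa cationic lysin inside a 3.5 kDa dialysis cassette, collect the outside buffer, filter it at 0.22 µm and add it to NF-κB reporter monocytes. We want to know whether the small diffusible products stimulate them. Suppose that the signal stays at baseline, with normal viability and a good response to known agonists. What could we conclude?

Most people would first suspect dead monocytes, but your viability result excludes that.

You also have a cleanup step ahead of a negative result, which can mislead if the discarded part contains what you are looking for. With ordinary supernatant from lysin-killed bacteria, a sterilizing filter can remove all the NF-κB activity, possibly by catching aggregates of enzyme and debris.

That requires bulky material in the liquid being filtered. Your bacterial products have already crossed pores far finer than the filter's, while the lysin and any aggregates remain inside the cassette. Your question concerns only what diffuses out.

Go ahead and filter as planned. Divide the sample signal by the vehicle signal, and if the ratio is about one, conclude that the small diffusible products do not detectably activate these monocytes at the concentration tested.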